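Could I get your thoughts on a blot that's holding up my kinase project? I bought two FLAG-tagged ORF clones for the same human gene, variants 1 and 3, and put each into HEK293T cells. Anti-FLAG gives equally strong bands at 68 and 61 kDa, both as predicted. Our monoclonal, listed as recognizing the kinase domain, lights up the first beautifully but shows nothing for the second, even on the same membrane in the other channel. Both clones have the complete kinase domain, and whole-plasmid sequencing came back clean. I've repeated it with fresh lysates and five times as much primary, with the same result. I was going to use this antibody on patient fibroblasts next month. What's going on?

Most likely, the epitope lies in the roughly 60 to 65 residues that variant 3 lacks, or spans a splice junction unique to variant 1. "Kinase domain" on a datasheet often loosely describes an immunogen that includes flanking sequence. Your FLAG signal and sequencing rule out expression, transfer and cloning problems, so more primary won't help.

Translate both clones and align them against the entire immunogen. Ask the supplier for its exact residues and reference accession, since isoform numbering differs between databases. If they won't disclose it, send them the differing sequence and ask whether it overlaps. Any stretch of immunogen present in variant 1 but absent from variant 3 is the likely epitope. For direct proof, express that segment with about 15 flanking residues on each side as a GFP fusion and blot it alongside GFP alone.

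If the immunogen lies entirely within shared sequence, the less likely explanation is a modification that differs between the isoforms, such as autophosphorylation within the epitope. Treat both lysates, prepared without phosphatase inhibitors, with lambda phosphatase for 30 minutes at 30°C. If variant 3 appears, phosphate was masking the epitope, and if variant 1 disappears, the antibody requires it. Include a strip probed without anti-FLAG too, in case the two antibodies interfere where the tag sits close to the epitope.

For the fibroblasts, don't use this antibody alone to measure total kinase, because a shift toward variant 3 would look like loss of protein. Order an antibody whose whole immunogen lies in a shared region now and test it on your two lysates, which are ideal controls. Then confirm the endogenous bands by siRNA knockdown in control fibroblasts, and use RT-PCR across the differing exons to see which variants they express. Check also that the patients' mutations don't alter or remove either epitope.

Keep the current monoclonal, though. If it comes from a different host than the new antibody, running them in separate channels should distinguish the two isoforms on one blot. Before calling it specific for variant 1, add the gene's other isoforms to your alignment, since differently named variants can encode the same protein or share part of a spliced region. Expect signal from any containing the whole candidate segment, and treat those with part of it as possible positives until tested.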